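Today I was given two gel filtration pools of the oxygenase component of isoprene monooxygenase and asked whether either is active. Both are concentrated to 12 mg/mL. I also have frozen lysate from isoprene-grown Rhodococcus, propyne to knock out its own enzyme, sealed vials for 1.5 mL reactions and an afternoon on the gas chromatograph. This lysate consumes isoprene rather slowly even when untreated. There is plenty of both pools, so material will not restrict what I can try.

With a slow lysate I am tempted to load the vials heavily, but its reductase, ferredoxin and coupling protein are a fixed supply. Too much oxygenase can reduce the total rate, probably by tying up those partners. I should start near 0.1 mg per mg of lysate protein, since even 0.25 can make an active pool look dead. That ratio rests on little evidence, so each pool gets its own titration.

1. I will measure the lysate protein and use 5 mg per vial, about 3.3 mg/mL.
2. My central dose is 0.1 × 5 = 0.5 mg of oxygenase. The series will be 0.125, 0.25, 0.5 and 1 mg.
3. Before adding oxygenase, I will treat the lysate for 15 minutes with 1% headspace propyne, 5 mM NADH and 5 mM DTT at pH 7, then exchange the headspace.
4. My controls will be buffer, inhibited lysate alone, mock-treated lysate, and mock-treated lysate with 1 mg of each pool. A drop in those last vials would show that the preparation suppresses working lysate.
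5. I will add about 200 ppmv isoprene, equilibrate at 30 °C, start with NADH and sample every 3 minutes for 15 minutes.
6. Apparent specific activity is (rescued rate − inhibited rate) / mg of oxygenase added. I will use only doses where the net rate rises proportionally, and note that the value depends on partner supply.

If a pool restores nothing, I will try less of it, or add purified ferredoxin and coupling protein equimolar with the oxygenase. The lysate stays as my reductase source, because a substitute may reduce ferredoxin without supporting turnover. After that I will check for two irons per αβγ unit and look on a gel for the small γ subunit, which the earlier pool could lack.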